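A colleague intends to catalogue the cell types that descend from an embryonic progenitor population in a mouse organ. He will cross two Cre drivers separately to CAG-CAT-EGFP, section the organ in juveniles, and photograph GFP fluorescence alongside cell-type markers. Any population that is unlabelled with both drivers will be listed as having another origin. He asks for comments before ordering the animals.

A green cell appears only when Cre recombines the reporter, the cell expresses it at collection, and enough fluorescence survives processing. Both proposed crosses share a reporter and readout, so they can share a blind spot.

This happens in the olfactory epithelium at four weeks. Native CAG-CAT-EGFP fluorescence shows no receptor neurons with either P0-Cre or Wnt1-Cre, yet P0-Cre with ROSA26-lacZ and amplified staining labels some. Promoter silencing and weak GFP are possible explanations, neither proven. Laboratories differ in their results, and he will need to check whether his organ is affected.

I recommend these changes, of which the first matters most.

1. Cross the drivers to ROSA26-lacZ as well. At the same age, immunostain for β-galactosidase with tyramide amplification, together with a marker for each population he might exclude. Some cells may still escape detection.
2. Set thresholds on identically processed Cre-negative tissue, and search many labelled regions in case positives are sparse.
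3. Compare native GFP with tyramide-amplified anti-GFP on adjacent sections from several mice, including Cre-negative controls. Count labelled, marker-positive cell bodies. Similar positive counts make amplification unnecessary, while a clear gain means he should use it. Neither excludes partial silencing. Two blanks cannot separate silencing, failed recombination and real absence, so he would need the ROSA26 reporter with matched detection.
4. As a precaution, use germline or early ubiquitous Cre to confirm labelling of nearly all target cells at the scoring age. This says nothing certain about later recombination. For a late-acting or inducible driver, validate that stage too and retain the ROSA26 comparison.

Positive findings can stand on one reporter as records of Cre activity, though they do not alone prove ancestry. Because he intends to exclude cell types with a reporter not yet validated for them, he should order both reporter lines.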